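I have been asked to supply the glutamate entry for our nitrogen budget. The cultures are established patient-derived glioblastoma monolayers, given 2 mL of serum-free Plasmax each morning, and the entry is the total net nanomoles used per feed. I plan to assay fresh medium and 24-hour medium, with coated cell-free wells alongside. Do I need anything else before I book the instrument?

Cultures like these clear their glutamate in about 3 hours, though labs differ on this. If I needed an hourly uptake rate, I would check ours with early samples, since an emptied well only reveals what was supplied. But the budget asks for the total per feed, and that is the same whenever the glutamate disappears. Two time points will do. I will subtract the final concentration from the fresh one, take off any cell-free loss, and multiply the result in µM by 2 mL to get nanomoles.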